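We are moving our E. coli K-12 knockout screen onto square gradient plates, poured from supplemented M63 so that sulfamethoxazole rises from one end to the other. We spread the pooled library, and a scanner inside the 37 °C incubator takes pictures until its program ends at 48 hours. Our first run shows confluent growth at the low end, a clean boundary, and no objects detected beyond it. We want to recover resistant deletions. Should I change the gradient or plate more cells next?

Extend the run to seven days before changing either. Beyond your boundary, cells face the same conditions as inside the zone around a drug spot. Sulfonamide-resistant mutants there can remain partly inhibited and stay below the scanner's detection size for days after the low end fills in. Plating more cells would not make them grow faster, and your present result is inconclusive.

Return the plates to the incubator if they are still in good condition, or start again. Guard against drying and include parent-only gradients from the same batch, started at the same time. These matter because gradients flatten and spontaneous mutants appear, either of which can give late growth.

Mark the 48-hour boundary, scan daily, and count colonies beyond it on both sets. The week is a working figure from spotted plates, so check that the library's surplus has levelled off, and continue if it is still climbing. Then sequence colonies, keep genes represented at least twice, and retest them for equally long. If nothing exceeds background by then, report no resistance detected under these conditions and consider adjusting the gradient.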